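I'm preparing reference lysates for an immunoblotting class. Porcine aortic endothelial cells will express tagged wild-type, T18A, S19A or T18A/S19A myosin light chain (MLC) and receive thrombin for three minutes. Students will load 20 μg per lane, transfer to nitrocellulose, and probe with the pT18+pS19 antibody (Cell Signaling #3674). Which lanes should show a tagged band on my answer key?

Best answer: Predicting from the product name assumes that selectivity seen in normal samples extends to modified ones. But a marker is called specific after only a limited set of alternatives has been tried, and new conditions can bring others. Worm researchers meet this with the "neuronal" rab-3 promoter, whose transgenes can become active in the gut as adults age.

Your new condition is the S19A mutation, which leaves T18 available for phosphorylation by itself. Native mono-phosphorylated MLC mostly carries pS19, which is probably why the antibody looks strict in native lysates. A key saying "wild type only" would list too few positives and penalise correct work.

Which mutant reacts has to be learned by testing, and this antibody is known to detect S19A carrying only pT18. Put down bands for wild type and S19A, and none for T18A or T18A/S19A, without promising equal intensities. Have the class probe a second blot for pS19, which should show wild type and T18A. Try your lysates beforehand by blotting, with a total-MLC control for expression. Immunofluorescence won't serve as that rehearsal, because the same antibody barely stains S19A cells.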